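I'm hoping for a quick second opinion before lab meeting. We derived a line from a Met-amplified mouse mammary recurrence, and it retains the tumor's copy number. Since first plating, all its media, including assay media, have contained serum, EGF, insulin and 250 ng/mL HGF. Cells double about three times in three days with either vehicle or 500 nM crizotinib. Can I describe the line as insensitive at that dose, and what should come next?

Yes, you can, under those culture conditions. Apparent insensitivity is misleading when amplified cells need HGF but receive only serum, EGF and insulin. Their controls can then stall, leaving little growth for a drug to remove. Your cells have had HGF throughout and are dividing briskly, so ligand starvation does not explain your result.

Present doublings, calculated as log2(final count/starting count), for both arms, and put the medium and drug concentration on the slide. Then proceed with an ordinary resistance workup.

First, verify the crizotinib stock on a known sensitive line. Next, run a dose series in independent repeats. Finally, blot for phosphorylated and total Met after treatment. Persistent phosphorylation points to incomplete target inhibition, while continued growth with Met switched off points to another driver.

Reports on HGF's role in amplified cells are limited and mixed, and added ligand can blunt inhibition in lines that don't need it. Check some wells without it before extending the claim to other media. Your present reading stands for the medium you used.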